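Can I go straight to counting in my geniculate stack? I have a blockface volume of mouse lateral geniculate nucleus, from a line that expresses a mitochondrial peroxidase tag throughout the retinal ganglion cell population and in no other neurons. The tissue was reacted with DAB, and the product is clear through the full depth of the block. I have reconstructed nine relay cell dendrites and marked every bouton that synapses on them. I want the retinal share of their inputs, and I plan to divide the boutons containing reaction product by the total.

Best answer: Yes, that calculation suits your material.

The occasion for more work is unlabeled tissue, where retinal origin has to be inferred from large size and pale mitochondria. The dendritic terminals of interneurons, called F2 boutons, can share both features. A count made that way remains putative, and possibly too high, until each candidate has been examined for incoming synapses or traced to its parent. Labs differ on how much confusion this causes, so anyone with an unlabeled stack should measure it there.

Your tag, however, is expressed only in retinal ganglion cells. An interneuron terminal will lack it, however large that terminal is. You have direct evidence of origin, so you can skip the F2 screen and count as usual.

1. Let N be the number of boutons that synapse on your reconstructed dendrites. Count a bouton once even if it has several release sites.
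2. Follow each bouton through consecutive sections and score it for reaction product. Include the small ones, since retinal boutons vary widely in volume.
3. Keep boutons without mitochondria in N. Because your tag is mitochondrial, score these from the nearest mitochondria in their parent axons, and note any that you cannot score.
4. With L labeled boutons, report L/N as the retinal fraction, along with both counts.
5. Break the result down by branch order and dendrite type. X-like dendrites with triads can have a considerably larger retinal share than Y-like dendrites without them, so a pooled figure depends on which nine you happened to trace.

In your methods, say that retinal boutons were identified by the genetic label and that the reaction product was visible throughout the block. You do not need to describe the labeled boutons as putative.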